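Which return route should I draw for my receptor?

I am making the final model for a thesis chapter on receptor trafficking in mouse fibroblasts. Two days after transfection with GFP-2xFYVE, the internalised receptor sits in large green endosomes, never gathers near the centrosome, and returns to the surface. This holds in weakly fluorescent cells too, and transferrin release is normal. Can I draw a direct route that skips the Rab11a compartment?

First establish that there was a compartment to skip. Expressed 2xFYVE can mask PI3P and, much like blocking Vps34, abolish the central Rab11a cluster. Neither weak fluorescence nor normal transferrin release excludes this.

Stain Rab11a and γ-tubulin, and compare confocal stacks of expressing cells, untransfected neighbours and non-binding double C215S controls. Then repeat the receptor chase without the probe, identifying early endosomes by EEA1 staining after fixation. Draw the route you find there. Effects on cargoes other than transferrin remain untested, so your receptor could go either way.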